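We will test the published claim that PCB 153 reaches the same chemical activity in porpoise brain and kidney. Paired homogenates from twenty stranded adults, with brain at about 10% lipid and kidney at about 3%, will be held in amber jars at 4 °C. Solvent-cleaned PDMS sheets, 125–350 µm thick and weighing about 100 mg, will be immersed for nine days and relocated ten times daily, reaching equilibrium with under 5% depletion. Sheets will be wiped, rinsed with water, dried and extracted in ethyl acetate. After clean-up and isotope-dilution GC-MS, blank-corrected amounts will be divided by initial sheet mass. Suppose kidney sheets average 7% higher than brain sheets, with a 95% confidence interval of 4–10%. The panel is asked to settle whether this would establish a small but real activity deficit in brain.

The interval excludes zero and the tissues are paired, so I am not much worried about chance or differences between animals. The threefold lipid difference does not itself matter, because the same polymer at equilibrium should reach the same concentration at the same activity. Equilibrium is stated, which disposes of sheet thickness as a kinetic explanation. Depletion of up to 5% is close to the effect size, but for similar tissue masses it should lower the leaner kidney more, working against this result. Isotope dilution covers clean-up losses.

What remains is whether the extracted PCB was all dissolved in silicone. PDMS takes up some lipid, which wiping and a water rinse will not remove from its interior. Ethyl acetate would recover any PCB associated with that lipid, and clean-up would then discard the lipid while keeping the PCB. Neither blanks nor initial sheet mass would show this.

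Could it be large enough? Taking a typical lipid to PDMS partition ratio of about 30 for PCB 153, and assuming the retained lipid behaves like bulk fat, an extra 0.23 mg in a 100 mg sheet would add about 7%. That is little enough to go unnoticed.

My first instinct is that fattier brain would contaminate its sheets more, making the deficit conservative. But brain lipid is largely phospholipid and cholesterol held in membranes, whereas kidney homogenate may contain mobile storage fat that enters or coats silicone more readily. Total lipid content therefore cannot tell me the direction. The bias could favour kidney consistently across all twenty animals and still give a narrow interval.

I would advise the panel that this result would establish 7% more PCB in kidney sheets, but not yet an activity deficit in brain. I am confident of that limit, although lipid carry-over is only a risk. The comparison to add is lipid uptake by brain and kidney sheets, measured by reweighing the dried sheets on a microbalance before extraction. If kidney sheets gain no more than brain sheets, I would accept a small deficit in these homogenates. If they gain a few tenths of a milligram more, the published claim of equal activity would remain unrefuted.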